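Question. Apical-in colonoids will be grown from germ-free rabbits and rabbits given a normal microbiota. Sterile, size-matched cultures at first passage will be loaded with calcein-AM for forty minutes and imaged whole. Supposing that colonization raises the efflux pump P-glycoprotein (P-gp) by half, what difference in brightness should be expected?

Model answer. Carried-over bacteria might seem likely to interfere, but the cultures are sterile.

The difficulty is that the readout is a reaction product made by cells with different metabolic histories. Alter the reaction and the signal moves, whatever the target does. Thus a lysosome inhibitor can almost abolish the stain for senescence in cells that still look senescent, probably by disrupting the staining enzyme.

Here esterases release the fluorescence. More esterase would offset more pumping, hiding the increase or suggesting a decrease.

No direction can safely be predicted. Colonized mice can have strongly induced carboxylesterases along with extra P-gp, which probably explains their brighter colonoids. Comparing lysate hydrolysis rates per unit protein would test whether rabbits share that confound. Moreover, inward pumping leaves dye within the image. To detect the increase, measure rhodamine 123, which needs no cleavage, in lumen relative to epithelium, with and without tariquidar.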